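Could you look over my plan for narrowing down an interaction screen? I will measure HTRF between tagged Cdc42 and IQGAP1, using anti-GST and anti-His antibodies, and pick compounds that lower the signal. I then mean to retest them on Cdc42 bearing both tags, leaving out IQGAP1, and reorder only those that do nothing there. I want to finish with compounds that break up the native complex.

Add a His-GST control, and discard nothing until you have its results. Some compounds that disrupt the native Cdc42–IQGAP1 complex also lower the signal from dual-tagged Cdc42 without its partner, so your reorder list would omit compounds you want. They leave the tags alone unaffected, which argues against a general problem with antibodies or optics.

Run dose responses on dual-tagged Cdc42 and His-GST, each at 100 nM, keeping the buffer and antibodies identical. Remove anything that lowers His-GST at about its active dose. Retain compounds that affect neither protein, since some disruptors behave that way too.

Compounds that lower only dual-tagged Cdc42 probably bind its Cdc42 portion, although aggregation or unfolding could mimic that. I suggest microscale thermophoresis on GST-free Cdc42 beside an unrelated protein with the same tag and label. Advance a compound if Cdc42 alone responds with dose, and move it down the queue if the two respond alike.

Reorder both groups that spare His-GST, with enough material for binding tests and native co-immunoprecipitation.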